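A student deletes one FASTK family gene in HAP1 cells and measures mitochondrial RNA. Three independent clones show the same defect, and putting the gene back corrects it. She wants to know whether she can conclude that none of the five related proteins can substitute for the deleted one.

A knockout can only test compensation by relatives that the cells express. Some HAP1 stocks lack FASTKD2, although findings vary among laboratories, so each stock needs testing.

**Why are three clones and a rescue insufficient?**

They all inherit one background. If FASTKD2 is silent, every clone lacks two members, and FASTKD2 never had a chance to substitute. Targeting FASTKD2 itself would have removed nothing.

**What should she measure?**

She should assay all six members in her parental cells by RT-PCR and immunoblot, beside a positive control such as 143B for FASTKD2. The blots need whole lysate, enriched mitochondria and a mitochondrial loading control. She should then blot the clones and rescued cells, because deleting one member can raise or lower another.

**What can she conclude if FASTKD2 is absent?**

Her claim covers only the expressed relatives, and she must report the absence. To extend it, she can restore FASTKD2 in both parent and knockout. A narrower gap between them would support compensation.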